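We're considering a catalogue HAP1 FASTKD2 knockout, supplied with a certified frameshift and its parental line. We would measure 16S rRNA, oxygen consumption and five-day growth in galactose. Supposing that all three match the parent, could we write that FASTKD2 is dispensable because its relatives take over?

Not from a comparison whose two sides are known to differ only in DNA sequence. Disrupting a gene that is already switched off takes nothing away, so every downstream assay agrees without anything having taken over.

Your parent could be in that state. Certain wild-type HAP1 stocks have no detectable FASTKD2 message or protein, for unknown reasons, while other groups' stocks appear to express it. You might be describing compensation for a loss that your edit never caused.

Before buying the knockout, assay that exact parent for FASTKD2 and its five paralogs by RT-PCR and western blot. Include enriched mitochondria, a mitochondrial loading control and 143B cells. If FASTKD2 appears only in 143B, do the knockout there, or compare HAP1 given FASTKD2 with HAP1 given empty vector. If the parent does express it, go ahead, and check whether any relative is higher or lower in the knockout before interpreting your three assays.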